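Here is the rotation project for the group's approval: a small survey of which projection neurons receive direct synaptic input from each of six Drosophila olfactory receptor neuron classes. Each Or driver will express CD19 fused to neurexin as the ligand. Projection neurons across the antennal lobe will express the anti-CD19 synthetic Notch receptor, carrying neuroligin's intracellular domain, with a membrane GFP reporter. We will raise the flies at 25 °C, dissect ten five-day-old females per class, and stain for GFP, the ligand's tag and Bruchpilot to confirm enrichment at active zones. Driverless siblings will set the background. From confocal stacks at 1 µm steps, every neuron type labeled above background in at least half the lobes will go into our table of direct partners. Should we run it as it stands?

My first concern is whether GFP can appear without ligand. Synthetic Notch can leak, but the driverless siblings carry the same receptor and reporter, so they cover that. Could neurexin misroute the axons? Or drivers generally switch on late, after glomerular targeting, so gross miswiring seems unlikely. The 1 µm steps cannot resolve synapses, but they are adequate for assigning dendrites to glomeruli.

Those siblings, though, lack more than synaptic ligand. They lack it everywhere, including along the axon shafts. Receptor neuron axons run around the lobe past other glomeruli, and most continue across the midline. The receptor responds to ligand on a touching membrane, with no requirement for transmission, and here it is expressed in projection neurons throughout the lobe. A dendrite that merely touches a passing axon could therefore turn green and count as above background.

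Does the targeting rescue this? Neurexin and neuroligin sequences should favor synapses, but overexpressed proteins can spill beyond them, and the reporter has days to accumulate. Bruchpilot staining can show enrichment at active zones without showing that the remaining ligand is too sparse to signal. Nor does requiring half the lobes help, because axon routes are stereotyped and an incidental contact could recur in every fly.

I would expect the cognate uniglomerular neurons to be labeled correctly. The risk falls on the unexpected partners, which would be the survey's interesting results. I cannot say that false labeling will occur, but I am confident this design could not distinguish it from direct input.

I would approve the crosses and imaging, but change the rule for the table. Labeled types should enter as candidates, and become direct partners only when synapses from that receptor class are confirmed in the public electron microscopy volumes of the female brain. Using the ligand stain already planned, the student should also flag any type whose dendrites meet labeled axons only outside the target glomerulus.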